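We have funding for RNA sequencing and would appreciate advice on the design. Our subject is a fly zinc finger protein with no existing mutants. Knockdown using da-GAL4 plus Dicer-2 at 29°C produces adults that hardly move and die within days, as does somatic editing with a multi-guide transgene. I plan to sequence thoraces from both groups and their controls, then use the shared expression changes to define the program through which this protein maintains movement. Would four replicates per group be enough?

A quick overlap of those datasets could present the stress response of dying flies as your protein's regulatory program. Two reagents can cause immobility through different side effects, and sick animals will share expression changes whatever made them sick. More replicates would only measure that overlap more precisely.

First establish whether losing the protein impairs movement. Express your guides and Cas9 in the germline using nos-GAL4, and keep two independent alleles in which sequencing shows a frameshift and loss of essential coding sequence. Check for a surrounding gene that the cuts might affect. Then score flies carrying both alleles at 29°C beside controls, turning vials upside down before eclosion so that nobody disappears into the food.

If these flies are immobile, seek rescue and sequence null, control and rescued animals. If they move normally, introduce each reagent into the null and compare with wild type. Spared nulls suggest compensation, which could be worth profiling. Nulls that still collapse expose that reagent's phenotype as an artifact, so leave it out of the sequencing budget.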